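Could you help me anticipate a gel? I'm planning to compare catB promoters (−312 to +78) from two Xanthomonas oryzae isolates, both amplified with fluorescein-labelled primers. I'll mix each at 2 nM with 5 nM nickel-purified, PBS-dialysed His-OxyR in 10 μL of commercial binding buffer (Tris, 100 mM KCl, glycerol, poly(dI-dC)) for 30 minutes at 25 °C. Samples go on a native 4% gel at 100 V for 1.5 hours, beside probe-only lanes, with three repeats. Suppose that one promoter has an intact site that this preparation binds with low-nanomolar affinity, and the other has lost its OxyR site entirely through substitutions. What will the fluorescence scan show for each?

A native gel separates free DNA from slower protein-bound DNA, and the scan sees only the fluorescein. Each reaction contains 20 fmol of a roughly 390 bp probe, enough for a laser gel scanner. The fraction shifted depends on protein concentration relative to affinity, while poly(dI-dC) and 100 mM KCl suppress nonspecific binding. OxyR's oxidation state can alter its DNA contacts, and it tends to oxidise during purification without reductant, but your low-nanomolar affinity already applies to this preparation, so that doesn't change the prediction.

The intact promoter should show a slower OxyR–DNA band, with a correspondingly weaker free-probe band. Expect a partial shift, because 5 nM protein is near the dissociation constant. If that concentration counts monomers, you have at most 1.25 nM tetramer for 2 nM probe, so the free band will probably remain the stronger one.

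The promoter without the site should show just the free band, matching its probe-only lane. Since substitutions leave the length unchanged, both free probes should run at essentially the same position in all three repeats.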